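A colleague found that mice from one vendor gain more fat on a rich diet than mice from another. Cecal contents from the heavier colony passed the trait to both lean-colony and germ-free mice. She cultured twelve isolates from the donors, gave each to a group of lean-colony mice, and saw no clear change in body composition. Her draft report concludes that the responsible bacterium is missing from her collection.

That conclusion is premature. Cecal contents carry a whole community, whereas one isolate may need partners that both lean-colony and germ-free mice lack. She should rescreen in the heavier colony, using an antibiotic that abolishes the extra fat gain while sparing some residents. Once she has confirmed that suppression lasts through the diet period, she should give one isolate per group after withdrawal. Untreated and antibiotic-only mice from that colony, both given saline, define the full trait and the baseline. A hit moves fat gain from that baseline toward the untreated level.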